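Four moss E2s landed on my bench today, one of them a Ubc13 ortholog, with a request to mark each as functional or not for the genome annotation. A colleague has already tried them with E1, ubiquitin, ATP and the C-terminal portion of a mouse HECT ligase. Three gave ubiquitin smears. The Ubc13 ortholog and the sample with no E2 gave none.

I'll start by making catalytic cysteine-to-alanine versions, confirming that they fold, and comparing each with its parent at matched concentration. There are hints that a trimmed HECT ligase can build chains when an E2 is merely present, so these smears could flatter a dead enzyme. A positive call needs the mutant's smear gone, plus a reducible ubiquitin adduct on the wild type in a ligase-free reaction. Nor can I reject Ubc13 yet. I'll test its loading without its variant partner, then seek monoubiquitination and di-ubiquitin in ligase reactions containing or lacking that partner.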